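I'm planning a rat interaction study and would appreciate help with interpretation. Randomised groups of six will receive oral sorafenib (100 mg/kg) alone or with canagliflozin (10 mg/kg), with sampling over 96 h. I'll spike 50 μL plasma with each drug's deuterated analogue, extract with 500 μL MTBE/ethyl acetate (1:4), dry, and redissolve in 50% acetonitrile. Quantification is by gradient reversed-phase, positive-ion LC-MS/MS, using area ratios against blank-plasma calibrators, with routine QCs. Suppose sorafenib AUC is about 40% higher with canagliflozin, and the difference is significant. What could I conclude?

For the assay to create that difference, something would have to raise the sorafenib area ratio by about 40% specifically in co-dosed rats. The solvents, tubes and drying step can all lose some of this poorly water-soluble drug, and 50% acetonitrile may not redissolve every trace from the lipid residue. However, the deuterated analogue goes in first and shares those losses. Its usual methyl label does not exchange under these conditions, and it elutes almost with sorafenib, so it also tracks any ion suppression from canagliflozin.

The labels themselves deserve a look, because the masses are close. Protonated sorafenib is at m/z 465, while ammoniated canagliflozin is at 462 and its d4 analogue at 466. Different fragments and gradient separation should keep them apart, and both standards go into every sample anyway. Sorafenib's natural isotopes can contribute to a d3 channel, but the calibrators share that effect, and it would tend to compress a difference.

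Metabolites could also revert to sorafenib, which blank-plasma QCs would not reveal. However, its glucuronide extracts poorly into these solvents, and the N-oxide should be a minority of the parent and separate chromatographically. Mild extraction and drying are unlikely to convert enough of either to add 40% in one group.

You could reasonably conclude that canagliflozin increases systemic sorafenib exposure in rats at these doses, by about 40% with the confidence interval you obtain, assuming both groups receive the same vehicle. Oral AUC alone cannot distinguish greater absorption from reduced clearance or altered enterohepatic recycling. Shared UGT metabolism or transporter inhibition would be hypotheses, which Cmax, half-life, metabolite ratios and an intravenous sorafenib arm could help separate. The result would justify examining the interaction in people, but would not predict its size there.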